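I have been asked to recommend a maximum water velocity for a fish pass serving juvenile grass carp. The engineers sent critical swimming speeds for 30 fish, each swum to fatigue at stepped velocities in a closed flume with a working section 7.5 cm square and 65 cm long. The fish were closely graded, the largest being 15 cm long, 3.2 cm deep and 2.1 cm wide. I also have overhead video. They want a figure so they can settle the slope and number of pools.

My velocity limit will inherit any error in these speeds, so I first need to know how much of the flume a fish filled.

Its cross-section is A = π × depth × width / 4, or 5.3 cm². Dividing by the section's 56 cm² gives a blockage, b, of about 0.09. That passes the customary 10% rule, yet I should expect speeds roughly a fifth to a quarter below those at 2%. Water accelerates unevenly around the body, and confined fish restrain their tail sweep even when it clears the walls. We could end up building a needlessly long, expensive pass.

Can I correct the numbers? The standard multiplier is 1 + 0.4(L/T)b^1.5, with L the body length and T its maximum thickness. Here it is about 1.08, which leaves most of the shortfall. I need new measurements.

1. I will size a square section as √(A/b), rounding up. Design work calls for b = 0.02, giving 17 cm. If the pump cannot manage that, 11 cm stays under a precautionary 5%.
2. I will leave at least four body lengths, 60 cm, between the screens for bursting and recovering position.
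3. If we use the smaller option, I will check it against the 17 cm section with size-matched fish, separate calibrations, and identical increments and fatigue criteria. Agreement with another tight flume would not help, since both could read low.
4. I will examine overhead footage for tail amplitude levelling off while frequency climbs, and for repeated surging and retreating. Wider scatter among individuals would be another warning.
5. I will derive the pass velocity from the roomy-section speeds.

My report must say that these limits rest on thin evidence from juveniles of one species. The 5% ceiling is unproven, even 2% may not remove all bias, and transfer to an open channel needs checking.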